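A tube of cell extract sits at 37 °C before being loaded on a gel. This mild, customary step can make a very hydrophobic membrane protein undetectable, probably by clumping it, although other proteins give normal bands. Temperature tolerance varies within a sample, so a robust component cannot vouch for a delicate one.

**Exercise**

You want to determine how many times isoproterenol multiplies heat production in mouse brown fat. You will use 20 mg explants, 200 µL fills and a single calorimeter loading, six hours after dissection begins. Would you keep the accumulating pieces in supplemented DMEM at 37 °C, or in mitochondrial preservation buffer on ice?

**Solution**

A ratio is distorted whenever handling affects its two terms unequally. Under the iced option, stimulated heat persists like the normal bands, while basal heat suffers like the missing protein. It can fall by half despite rewarming, making a twofold response look nearer threefold. The analogy cannot tell you which temperature is harmful: here it is cold, and the mechanism is unknown.

Choose the warm medium. Use high-glucose DMEM with stabilized glutamine, HEPES and 1% bovine serum albumin, immerse the pieces at once, and do not exceed six hours. Basal output then shows no detectable loss, although small losses remain possible. Room temperature can rescue the protein band, but is untested for fat. Verify your hold using absolute basal heat per gram from held and fresh explants, however strong the drug response looks.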